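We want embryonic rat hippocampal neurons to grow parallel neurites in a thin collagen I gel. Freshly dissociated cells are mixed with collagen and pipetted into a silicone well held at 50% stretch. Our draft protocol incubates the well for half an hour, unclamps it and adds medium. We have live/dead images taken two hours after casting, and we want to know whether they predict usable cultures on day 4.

Work out what the shrinking well acts on as collagen assembles.

At about three minutes at room temperature, few fibrils exist, so release aligns little. At about five minutes, short fibrils apparently rotate in the fluid and template later assembly, and neurons survive. By thirty minutes, a connected network buckles and probably passes damaging stress to the cells, although the cause of death is unproven. Even rounded neurons can then stain live at two hours and mostly die by day 3. Your images therefore cannot predict day 4.

Since the same strain can spare or kill, timing is the variable to fix. Recast, hold for about five minutes at room temperature, release, and only then gel for 30 minutes at 37 °C. Use labelled collagen to find the earliest release that aligns well. A 30–40% stretch is sufficient.

The evidence for delayed death is qualitative and limited to one neuron type at 50% stretch, so compare live/dead staining and metabolism with unstretched gels on day 3 or later. Separately, average cos(2θ) at several depths, measuring θ from the perpendicular to the stretch. Zero means no net alignment, and one means perfect alignment.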